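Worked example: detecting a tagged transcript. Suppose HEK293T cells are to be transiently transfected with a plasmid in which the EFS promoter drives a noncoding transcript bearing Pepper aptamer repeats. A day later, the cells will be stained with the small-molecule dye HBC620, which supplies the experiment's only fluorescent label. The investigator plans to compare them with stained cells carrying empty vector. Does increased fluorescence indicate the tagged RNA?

Promoter strength causes trouble when Pepper is detected by a tDeg-tagged fluorescent protein. In transiently transfected HEK293T cells, EFS makes that reporter bright without its RNA, so UbC is used to drive it instead.

This experiment uses a different aptamer, also called Pepper, which binds a dye and makes it fluoresce. There is no reporter protein to escape degradation, and EFS simply produces the RNA being measured. The ordinary reading is correct. Keep EFS, image both stained samples at identical settings, and attribute the fluorescence above empty vector to the tagged transcript.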